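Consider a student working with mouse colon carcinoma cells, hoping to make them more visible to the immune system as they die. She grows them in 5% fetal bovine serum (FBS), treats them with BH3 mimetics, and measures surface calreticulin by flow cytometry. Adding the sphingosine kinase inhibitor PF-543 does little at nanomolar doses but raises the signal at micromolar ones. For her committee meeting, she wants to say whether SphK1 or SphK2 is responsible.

A hasty answer would credit SphK2 and could dismiss SphK1 wrongly. Yes, PF-543 blocks SphK1 at nanomolar doses and reaches SphK2 at micromolar ones. But look at her medium. Serum contains sphingosine-1-phosphate, or S1P, the very product of these enzymes. She may have shut SphK1 down while feeding the cells what it makes. For now, her isoform is unassigned.

She should run this test in delipidated serum. After a day in complete medium, she rinses the cells and treats them in 5% delipidated FBS, with ordinary FBS alongside. She picks a submaximal mimetic dose for each, because lipid removal can sensitize cells, and titrates PF-543 with and without mimetics. Within each medium, she divides the combination's signal by that of mimetics alone.

Watch the 100 nM point. A ratio reliably above one in delipidated serum supports SphK1 inhibition being sufficient there. The evidence for masking is thin, and delipidation removes other lipids too, so she should see whether albumin-bound S1P cancels the effect. She should also confirm inhibitor selectivity and genetic dependence in her mouse cells.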